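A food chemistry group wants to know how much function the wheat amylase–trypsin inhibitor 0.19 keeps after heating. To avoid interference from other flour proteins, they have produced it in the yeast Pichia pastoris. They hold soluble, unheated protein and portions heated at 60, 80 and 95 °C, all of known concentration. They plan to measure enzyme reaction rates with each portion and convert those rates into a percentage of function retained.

Background-corrected rates give inhibition as I = 1 − v/v₀, where v₀ is the matched-buffer rate. Suppose heating leaves a fraction f of the protein active. At total concentration c, a simple model gives I = fc/(K + fc), where K is the unheated IC50.

Half inhibition then requires c = K/f, so percent retention is 100 × IC50(unheated) / IC50(heated). At low doses, I ≈ fc/K, which gives 100 × I(heated) / I(unheated).

Both expressions require an enzyme that unheated protein inhibits. Otherwise K is effectively infinite, I is zero for every f, and heating damage is invisible. That is the risk with α-amylase and trypsin, since Pichia-made 0.19, CM1 and CM3 can lack both activities, as can CM3 from human cells.

The group must therefore establish a target first. Human-cell CM3 can inhibit α-glucosidase, but that evidence is sparse and makes it only a candidate for yeast-made 0.19. They should titrate unheated protein against it, with acarbose as a positive control and a mock purification as a negative one. If no enzyme source responds, retention cannot be calculated, and folding needs a separate measurement.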